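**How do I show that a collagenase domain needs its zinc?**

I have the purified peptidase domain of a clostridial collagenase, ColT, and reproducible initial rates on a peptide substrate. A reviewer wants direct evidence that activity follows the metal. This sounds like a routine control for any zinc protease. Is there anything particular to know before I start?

Your domain binds calcium right beside its catalytic zinc, and restoring stripped enzyme takes both. Sparing the calcium with 1,10-phenanthroline therefore sounds attractive. However, overnight exposure permanently removes around half the activity, with no rescue from either ion or the two combined. EDTA inactivation can be reversed.

Use 10 mM EDTA overnight at 4 °C, with a parallel mock. Exchange both into 250 mM Tricine, 400 mM NaCl, pH 8.2. Compare no addition, 10 µM ZnCl₂, 10 mM CaCl₂ and both, allowing 30 minutes at 4 °C before assaying in the same buffers. Set the doubly supplemented mock to 100%.

Tell the reviewer that leftover activity is expected. You are looking for about a fourfold rise with both metals and little change with either alone. For a lower floor, put 1 mM EDTA in a stripped sample's assay instead of stripping again.

Experience elsewhere is mixed, and this may not extend to brief treatments or full-length enzyme. Check by taking a little protein through both chelators and all four additions.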